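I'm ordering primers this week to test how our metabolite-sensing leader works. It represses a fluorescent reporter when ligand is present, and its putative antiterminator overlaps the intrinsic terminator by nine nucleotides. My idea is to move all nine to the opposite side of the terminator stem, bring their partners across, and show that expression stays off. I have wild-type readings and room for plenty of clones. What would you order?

Order two nested sets, one starting at each end of the overlap, with each clone carrying one more flipped pair than the last. Your nine-pair design could come out permanently on. A terminator can start leaking after only four loop-end flips, although it retains its pairing, GC content, and U-tract. The informative clones may have just two or three.

Above all, order a second version of every clone and of wild type that lacks the aptamer, including the antiterminator's upstream strand. The tolerance I quoted is not established across terminators, and these deletions will reveal yours. Include a matched reporter with no terminator too.

Measure the intact leaders with and without ligand, and the deletions in the same run. For each deletion, readthrough is (its signal − cell background)/(no-terminator signal − cell background). Accept mutants whose departure from wild type is small relative to replicate noise and the switching range.

Build your argument on the least altered accepted clones that remain off, ideally from both sets. If every candidate leaks before it locks, target the upstream antiterminator strand at positions the aptamer can spare.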